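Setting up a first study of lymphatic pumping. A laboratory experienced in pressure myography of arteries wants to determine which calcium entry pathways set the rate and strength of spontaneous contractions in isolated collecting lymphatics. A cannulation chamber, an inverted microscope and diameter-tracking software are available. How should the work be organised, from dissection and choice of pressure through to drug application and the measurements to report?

Start with rat mesenteric collectors, which pump reliably, and establish stable contractions before trying drugs. If you need mice, use popliteal or inguinal-axillary vessels, as their mesenteric collectors contract poorly.

- Dissect in physiological saline containing 0.5% albumin, trimming fat without stretching the wall. Mount a segment with one valve on matched pipettes, oriented for forward flow.
- Equilibrate at 37°C and 3 cmH2O for 30 to 60 minutes, with equal inlet and outlet pressures because flow inhibits pumping. Use water reservoirs, since arterial controllers may be too coarse.
- Test pressures from 0.5 to 10 cmH2O for 2 to 5 minutes each, tracking diameter away from the valve at about 30 frames per second.
- At 3 cmH2O, add nifedipine cumulatively from 1 nM to 1 µM, allowing 5 to 10 minutes per step. In separate vessels, test TTA-A2 for T-type channels, an Orai inhibitor and time-matched vehicle.
- Finish in calcium-free saline with EGTA to obtain passive diameters.

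Report frequency, end-diastolic and end-systolic diameters, normalised amplitude, tone, ejection fraction and fractional pump flow, using animals as replicates (six to eight is a reasonable start).

Expect L-type block to weaken and then abolish contractions. Diameter alone cannot show whether the pacemaker has stopped, so confirm effects on rate with membrane potential recordings. Should a rhythm persist, block may be incomplete, so try a second dihydropyridine such as isradipine before calling it L-type independent, keeping below micromolar levels, where it also inhibits T-type channels. If a fresh vessel will not pump, check first for leaks, bubbles and overstretch.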